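When does a negative test mean that nothing is there? Clumps of the protein huntingtin can look hollow with one antibody, although another stains them throughout. The first antibody's site is probably less available in the centre, for unknown reasons.

Proteins with a lipid anchor normally move into a detergent layer. When aggregated, some stay in the water as though unanchored, probably because the lipid is buried. Unfolding them first restores the expected behaviour. Both tests need their target exposed.

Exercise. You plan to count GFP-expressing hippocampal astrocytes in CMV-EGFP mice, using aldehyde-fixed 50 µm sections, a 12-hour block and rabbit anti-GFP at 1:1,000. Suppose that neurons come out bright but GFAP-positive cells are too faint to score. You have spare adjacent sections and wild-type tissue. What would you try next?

Solution. Detection here depends on binding within crosslinked tissue, where covered sites can make a protein look scarce. The faint astrocytes match the hollow centre or the seemingly unanchored protein. Astrocytes expressing GFP can stain weakly beside bright neurons, probably because fixation masks it, so accepting the result risks an undercount.

As with the anchor, try uncovering the target first, though here by heat. Before blocking, treat spare sections with 0.1 M Tris (pH 8.0) and 50 mM glycine at 80°C for 15 minutes. Stain them beside unheated neighbours, including wild types in both sets, and image identically. If the positive fraction of astrocytes rises and wild types stay blank, count from heated sections.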